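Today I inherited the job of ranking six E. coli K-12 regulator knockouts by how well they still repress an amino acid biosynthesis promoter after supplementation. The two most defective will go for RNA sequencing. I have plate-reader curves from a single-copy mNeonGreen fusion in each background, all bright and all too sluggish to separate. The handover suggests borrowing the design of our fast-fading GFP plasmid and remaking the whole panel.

My ranking depends on seeing a decline, so I need signal to survive whatever speeds up the reporter. Borrowing a plasmid's degradation tag is the risky step. With only one gene copy, even the middling AAV can leave a strong promoter looking silent. I'd be ranking noise and spending the sequencing budget on it.

I'll try ASV in the parent first. It is labelled slow, but mNeonGreen is so easily destabilized that I expect it to halve in around an hour and remain readable. Not everyone gets the same behavior, so I want my own numbers.

I'll compare brightness with the matching untagged fusion and reporter-free cells. Then I'll check drug sensitivity, add chloramphenicol and spectinomycin, and read every ten minutes for three hours. With background removed and density accounted for, the halving time of tagged over untagged gives my half-life.

After confirming normal repression in the parent, I'll repeat the decay test in each knockout at the assay's growth phase. Impaired ClpXP activity could otherwise pass for failed repression.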